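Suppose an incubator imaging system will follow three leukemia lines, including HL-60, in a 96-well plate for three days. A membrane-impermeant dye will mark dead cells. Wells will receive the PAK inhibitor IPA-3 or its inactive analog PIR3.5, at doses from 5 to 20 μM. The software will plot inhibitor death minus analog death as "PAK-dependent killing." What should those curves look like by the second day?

The detail that matters is HL-60 in the PIR3.5 wells. At 20 μM for 48 hours, this analog is mild in most leukemia lines but kills about 90% of HL-60 cells, while IPA-3 kills about 30%. The reason is unknown. If your stock and lot behave that way, expect the top-dose curve to reach roughly minus 60 percentage points.

To see why that number says nothing about mechanism, write each dead fraction as a simple sum. Let B be death in vehicle, T the extra death from PAK inhibition, U the extra death from other effects of IPA-3, and V the extra death caused by PIR3.5.

IPA-3 wells show B + T + U.

PIR3.5 wells show B + V.

Their difference is T + (U − V).

This equals T only if U equals V, and two related compounds need not share side effects. A large V drives the curve negative whether IPA-3 kills entirely through PAK or not at all through PAK. The method follows from this.

1. Measure B. Split one culture per line into DMSO, PIR3.5 and IPA-3, and plot the three separately at each dose.
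2. Estimate V by comparing PIR3.5 with DMSO. If V is near zero and IPA-3 kills, the control is usable. U remains unmeasured, so PAK dependence is not proved.
3. If V is large, examine T another way. Check a second analog lot, then try an unrelated PAK inhibitor and genetic depletion. Confirm that PAK2 Ser141 phosphorylation falls before trusting a negative knockdown, because in Jurkat cells most of that signal can outlast most of the protein.
4. Account for exposure, since equal doses give different amounts of cell-associated IPA-3. Seed all lines at one density. After one hour, read dye-free samples by flow cytometry with 405 nm excitation and 450 nm emission. Relative exposure is (treated mean − untreated mean) / cell volume.

Turn off the automatic subtraction, and drop PIR3.5 as a control wherever it kills substantially.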